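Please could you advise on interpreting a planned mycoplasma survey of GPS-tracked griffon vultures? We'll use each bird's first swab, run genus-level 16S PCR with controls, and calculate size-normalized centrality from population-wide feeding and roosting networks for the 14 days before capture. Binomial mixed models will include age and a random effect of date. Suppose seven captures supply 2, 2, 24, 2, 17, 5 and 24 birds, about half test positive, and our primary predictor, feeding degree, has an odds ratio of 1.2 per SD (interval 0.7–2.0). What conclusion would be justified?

Let's put the numbers on the board first. We have 76 birds and about 38 positives. For a standardized predictor at that prevalence, we'd expect a standard error on the log odds ratio of roughly 0.23. The stated interval implies about 0.27, which is sensible once age and date are included.

Could the tiny captures distort things? Four dates supply just 11 birds, and prevalence in a pair tells us very little. But our model works with individual birds and partially pools the date effects, so those dates don't count equally with the three that supply the other 65. Centrality also comes from the population-wide network, so catching two birds doesn't mean measuring a two-bird network. To bias the slope materially, those few birds would need to be extreme in degree or selected jointly on degree and infection, and nothing suggests that. Refitting with the three large captures should give much the same answer. The date variance will be imprecise, but it isn't our main target.

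Next we ask what a positive means. Genus-level PCR combines mycoplasma species, and some may be carried for much longer than 14 days. That could considerably dilute a link between recent contacts and acquiring one particular species. It limits what we can say about transmission, while leaving our question about current carriage valid.

So we can conclude that the survey found no clear association between recent feeding degree and mycoplasma detection after accounting for age and date. Our best estimate is 20% higher odds per SD, but the data are compatible with anything from 30% lower odds to a doubling. Starting at 50% prevalence, that means about 55% for a bird one SD higher, with a range of roughly 41% to 67%. We should report the result as inconclusive, since a meaningful effect of feeding contacts remains possible.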